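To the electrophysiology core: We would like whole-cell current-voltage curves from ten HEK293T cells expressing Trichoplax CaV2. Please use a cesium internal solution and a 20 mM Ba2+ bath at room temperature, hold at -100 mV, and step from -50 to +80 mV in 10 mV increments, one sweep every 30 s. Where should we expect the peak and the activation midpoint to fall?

Thank you for the request. The answer depends partly on the order of your steps, since each higher voltage is also a later measurement on the same cell. Whenever a preparation changes with repeated testing, an orderly series folds that change into the curve. The result can be smooth and reproducible, because every sample goes through the same history.

Your channel does change in this way. Ba2+ currents through Trichoplax CaV2 get smaller with successive pulses, even when the cell rests for 60 s at -100 mV, and nobody knows why. As requested, the recordings would under-read the more positive steps. That would probably pull both the peak and the midpoint negative, and you would report a channel that opens more readily than it does.

We suggest adding a 50 ms prepulse to -200 mV immediately before every test step, which stops the decay. Each sweep would consist of a short baseline at -100 mV, the prepulse, a direct jump to the test voltage for 200 ms, and a return to -100 mV for your 30 s interval. We would watch the leak, since -200 mV can strain a seal, and first confirm that repeated steps to +10 mV give a constant amplitude. With the prepulse in every sweep, expect a peak near 0 mV and half-activation near -10 mV.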